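A clinician would naturally assume that answering "yes" to prior fracture tells a risk calculator all it needs. But Canadian FRAX puts an old vertebral fracture in the same category as less ominous breaks. One allowance serves them all, and the vertebral patient's risk of a major fracture comes out too low.

Pharmacologists meet something similar when a carbon monoxide drug helps mice without detectably raising the gas in their lungs. The small delivery is probably lost in the large, variable amount already there. In each case, the informative part shares a figure with much else.

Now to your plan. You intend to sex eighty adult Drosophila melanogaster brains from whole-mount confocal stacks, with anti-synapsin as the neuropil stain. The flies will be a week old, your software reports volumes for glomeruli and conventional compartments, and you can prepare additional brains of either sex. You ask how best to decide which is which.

Those compartments were drawn for other purposes, and a border that encloses both changed and unchanged material mutes the change. Think of the compartment as the fracture category, and its ordinary tissue as the resident gas. The strongly dimorphic patches cut across your borders, so the volumes will understate them and send you back to weaker evidence in the glomeruli.

The pharmacologist has to turn to biological response, because the assay cannot split the pool. You can probably just look inside yours. In raw nc82 stacks, informed observers sex brains almost perfectly from four male-enlarged regions: the ring encircling the mushroom body peduncle, the arch over the central complex, the lateral junction between them, and the pars intercerebralis.

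I suspect that synapsin will show them too, but that needs testing. Learn them at matched depths in labelled brains, then call a fresh set blind, examining these regions before any glomerulus. If you make more than occasional mistakes, check your landmarks and dorsal damage, and try nc82 for two to three days at 4°C in each antibody.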